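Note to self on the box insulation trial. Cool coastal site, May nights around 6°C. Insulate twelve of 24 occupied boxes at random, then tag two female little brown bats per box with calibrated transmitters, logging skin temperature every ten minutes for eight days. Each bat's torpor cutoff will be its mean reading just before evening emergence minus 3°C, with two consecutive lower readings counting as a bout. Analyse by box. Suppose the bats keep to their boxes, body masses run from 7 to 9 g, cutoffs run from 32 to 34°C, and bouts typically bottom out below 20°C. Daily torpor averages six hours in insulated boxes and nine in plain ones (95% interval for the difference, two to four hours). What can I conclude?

Your transmitters measure the temperature of a small package glued to a bat's back, which depends on the skin beneath it, the surrounding air and any neighbours pressed against it. Since insulation changes that air, the question is whether it could change the score without changing torpor.

A warm bat in a cold plain box could read low enough to count as torpid. However, each cutoff comes from that bat in its own box, which absorbs some of the offset. Dawn will be colder than evening, so the correction is imperfect, but bouts typically fall below 20°C, at least twelve degrees under the cutoff. A draught is unlikely to do that to a tag attached to a warm animal.

The reverse error would be an insulated box or a huddle keeping a torpid bat above its cutoff. That requires surroundings in the thirties, which might occur briefly in afternoon sun but seems unlikely for three hours daily at your site. Slower cooling could also delay the crossing, but a bat of 7 to 9 g loses heat quickly, and the cutoff is only three degrees down. I would expect that to shift the timing by minutes per bout.

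The baselines could mislead if bats were still cold before emergence, but your cutoffs imply readings of 35 to 37°C, as expected of fully warmed animals. The bats stayed in their assigned boxes, and randomising and analysing by box deals with differences in siting and the dependence between roostmates.

You can conclude that insulation reduced daily torpor by about three hours, plausibly two to four, in female little brown bats under these May conditions. I am fairly confident of that, and would report the analysis as planned. Just keep the claim to time in torpor, because staying warm longer in a warmer box could cost more or less energy, and you have measured neither that nor breeding success.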